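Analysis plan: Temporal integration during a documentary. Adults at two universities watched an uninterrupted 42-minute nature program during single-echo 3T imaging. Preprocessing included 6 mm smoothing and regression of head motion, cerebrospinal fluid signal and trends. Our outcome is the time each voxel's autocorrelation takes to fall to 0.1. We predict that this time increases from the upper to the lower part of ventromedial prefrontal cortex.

Worsening signal toward the sinuses could produce this gradient by itself, because noise there can be slow even after cleaning. The prediction will therefore be tested on residuals from the regression decay = intercept + slope × tSNR, fitted across voxels at each university. Here tSNR is the temporal mean, taken before denoising, over the temporal standard deviation. Because the association varies among laboratories, we will inspect both scatterplots. Support requires that the residual maps correlate across sites and both retain the gradient, which would still not prove a neural origin.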